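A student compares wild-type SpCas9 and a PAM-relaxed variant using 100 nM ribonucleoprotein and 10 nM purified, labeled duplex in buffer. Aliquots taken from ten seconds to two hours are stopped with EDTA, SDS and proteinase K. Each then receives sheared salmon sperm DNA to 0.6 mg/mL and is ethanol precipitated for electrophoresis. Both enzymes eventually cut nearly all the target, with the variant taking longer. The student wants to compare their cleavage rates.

**1. What would be wrong with quickly blaming the variant's slowness on the salmon DNA?**

It would attribute inhibition to DNA that never met active enzyme. When present during cleavage, sheared genomic DNA can inhibit far more than the same mass of plasmid, lowering the wild-type plateau and leaving relaxed variants at baseline. Here it was added after the reactions were stopped, so it serves only as a precipitation carrier.

**2. Does the student need to titrate that DNA before comparing the enzymes?**

No. Separate titrations are needed when competitors share the reaction with the target. Changing the carrier dose cannot alter cleavage that has already happened, and the existing time courses answer the question.

**3. How should the rates be obtained?**

The student should calculate product divided by total labeled DNA in each lane and fit Y = A(1 − exp(−kt)), adding a second exponential only if it is well defined. The rate constants can then be compared directly and reported with amplitudes and uncertainties. They describe cleavage of this target without competitor.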